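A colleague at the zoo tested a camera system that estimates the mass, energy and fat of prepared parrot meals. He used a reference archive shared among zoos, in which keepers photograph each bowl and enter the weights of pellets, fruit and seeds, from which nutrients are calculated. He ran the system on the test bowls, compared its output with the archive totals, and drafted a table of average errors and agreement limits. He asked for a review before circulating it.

The draft assumes that the archive is correct, and that needs checking before circulation. One sunflower seed weight with a lost decimal point could dominate the fat and energy results. When k of n references are overstated by E, residual spread rises from s to approximately sqrt(s² + kE²/n), so rare slips can multiply the width of the limits.

Someone who has not seen the predictions should examine each target's quartiles, standard deviation and extremes in every split. They should also compare individual foods with normal rations and confirm the sums, even where bowl totals look reasonable. Flagged bowls need their photographs checked. Weights should change only on independent evidence, with all totals recalculated. Real flock-sized bowls should remain, irreparable entries should be excluded, and all edits should be recorded. A poor prediction alone is no ground for exclusion.

He should then present original and corrected results together, with edit and exclusion counts. For d = estimate − reference, each needs mean(|d|), that error as a percentage of its own reference mean, and mean(d) ± 1.96 × SD(d). If the archive passes, his present table stands.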